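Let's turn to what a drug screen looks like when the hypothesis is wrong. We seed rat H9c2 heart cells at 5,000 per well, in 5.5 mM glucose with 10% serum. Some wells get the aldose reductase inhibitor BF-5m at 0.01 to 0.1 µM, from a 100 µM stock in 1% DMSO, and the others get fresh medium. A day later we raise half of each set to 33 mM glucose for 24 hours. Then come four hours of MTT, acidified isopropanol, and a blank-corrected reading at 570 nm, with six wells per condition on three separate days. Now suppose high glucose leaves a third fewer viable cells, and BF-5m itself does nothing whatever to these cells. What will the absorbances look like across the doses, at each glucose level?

The controls get no DMSO, so I first want to know how much the treated wells receive. Reaching 0.1 µM from 100 µM is a thousandfold dilution, and the stock is only 1% DMSO. That leaves 0.001% at the top dose, about 0.14 mM, and a tenth of that at the bottom. Effects on viability generally need tenths of a percent or more, so I am at least a hundredfold short of plausible harm or protection.

Could the low-glucose wells run out of fuel? Assuming 100 µl, each starts with 550 nmol of glucose. An average of 10,000 cells using roughly 0.3 pmol each per hour would consume about 150 nmol over two days, leaving plenty.

Then I wonder whether MTT will track cell number. After a doubling or two, I expect roughly 10,000–20,000 cells per well, ordinarily within its useful range, and acidified isopropanol dissolves the formazan while suppressing phenol red interference. High glucose could shift reduction per cell somewhat, but hiding a one-third loss would take a 50% increase. I have no good reason to expect that, and it would apply equally at every dose.

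I expect two flat lines. At 5.5 mM glucose, every BF-5m dose will read about 100% of the untreated control. At 33 mM, every dose will read about two-thirds of that, matching high glucose alone. If the control absorbance were 0.60, the lines would sit near 0.60 and 0.40, with no rescue or dose trend.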